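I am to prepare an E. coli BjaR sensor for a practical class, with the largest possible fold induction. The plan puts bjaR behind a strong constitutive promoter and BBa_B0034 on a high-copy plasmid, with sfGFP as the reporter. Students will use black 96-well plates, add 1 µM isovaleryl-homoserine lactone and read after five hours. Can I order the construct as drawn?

Promoter, ribosome-binding site and copy number all push the regulator upward. Proteins supplied that lavishly often stop obeying their normal controls. I remember that overexpressed TRPM6/TRPM7 ion channels reportedly resist an inhibitor that native channels only partly withstand, although nobody knows why.

The control I depend on is BjaR's need for ligand. In such excess it activates transcription without any, so the students would get bright blanks and only a few-fold induction. I couldn't have guessed the other effect from the channels: surplus BjaR also depresses induced output, possibly by taking resources from the reporter.

So I'll change the order. Cutting BjaR translation about a hundredfold should give both darker blanks and brighter induced wells. I'll start with BBa_B0033, keep sfGFP translation strong, and compare full dose responses with the original and an even weaker design. The half-maximal concentration will climb from around 1 nM to several or a few tens, which 1 µM covers twentyfold. I'll take the best ratio whose baseline is still distinguishable from autofluorescence.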